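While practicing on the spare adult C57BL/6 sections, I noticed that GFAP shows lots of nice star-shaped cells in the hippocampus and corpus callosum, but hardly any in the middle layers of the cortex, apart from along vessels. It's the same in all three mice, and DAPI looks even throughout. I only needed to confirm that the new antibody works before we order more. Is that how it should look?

Yes, that is how GFAP should look in a healthy adult mouse. Astrocytes in the hippocampus and white matter express plenty of it, whereas most in the middle cortical layers express too little to show with routine staining. The cortical astrocytes are there, but the ones you see tend to lie along vessels, near the pial surface and close to the white matter.

Crisp star-shaped cells in the expected regions, with the same pattern in all three mice, are good evidence that the antibody works, so go ahead and order more. Note the dilution and lot number, and ask for the same lot if you can, particularly if it is polyclonal.

When you move to experimental tissue, set your exposure on the brightest region you plan to measure, since turning it up to bring out normal cortex will saturate the hippocampus and any reactive astrocytes.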